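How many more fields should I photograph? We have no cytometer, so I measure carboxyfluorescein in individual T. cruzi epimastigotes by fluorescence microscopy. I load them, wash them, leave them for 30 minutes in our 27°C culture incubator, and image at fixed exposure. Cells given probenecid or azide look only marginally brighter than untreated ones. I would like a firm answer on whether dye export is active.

Best answer: Change the incubation temperature before collecting more images. At 27°C your controls probably export so slowly that they resemble blocked cells on any instrument. Warming can reveal several times more dye-retaining cells. Do both loading and efflux at 37°C, and keep duplicates at 27°C to represent the insect and check how your strain responds. Try around 7.5 mM probenecid or 600 µM indomethacin, or pretreat for an hour with 40 mM azide in glucose-free PBS. Count cells above each matched control's 95th percentile, subtract the control percentage, and verify viability and equal loading.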